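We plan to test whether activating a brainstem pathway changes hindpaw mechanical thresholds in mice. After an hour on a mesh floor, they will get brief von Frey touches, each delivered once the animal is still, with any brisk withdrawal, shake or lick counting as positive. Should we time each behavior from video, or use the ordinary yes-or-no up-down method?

You would be reducing several reactions to one score, and that can go wrong if a stronger reaction pushes out the one being scored. During a sustained pinch, for instance, shaking probably displaces licking, so heightened pain can pass for analgesia unless you also time shaking and the licking that follows release.

For that to happen, the behaviors must compete over a period of observation, and the winner must go uncounted. Neither holds in your test. Each touch gets a single verdict, and a mouse that shakes instead of licking is positive all the same.

Use the ordinary up-down method. Step to a weaker filament after a response and a stronger one after none, and compare the resulting 50% thresholds.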